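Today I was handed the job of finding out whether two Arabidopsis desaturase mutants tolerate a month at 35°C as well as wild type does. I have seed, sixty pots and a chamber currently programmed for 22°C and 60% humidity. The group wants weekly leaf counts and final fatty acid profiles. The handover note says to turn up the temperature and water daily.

If I change only the temperature, I roughly double the air's drying power. Roots may not keep up even in wet soil, and I could mistake stalled growth for a genetic heat limit. Wild type can grow at 36°C in humid air, so I need at least 80% relative humidity for the entire month.

I will add a humidifier and log both humidity and temperature at rosette height. That threshold reflects one laboratory's practice, so I will pilot wild type first. If a mutant fails, I will compare humidities at 35°C before blaming its genotype.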